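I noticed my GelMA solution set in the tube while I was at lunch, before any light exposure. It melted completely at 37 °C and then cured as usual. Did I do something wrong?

No, you did nothing wrong. GelMA keeps gelatin's ability to form a reversible physical gel as it cools, so setting at room temperature is normal, especially at higher concentrations. Melting completely at 37 °C shows that it hadn't chemically crosslinked, so carry on using it.

Next time, keep the tube wrapped in foil in a 37 °C block, and warm your tips and molds. If it sets again, give it 10 to 15 minutes to melt and mix gently. For breaks longer than a few hours, refrigerate it, since prolonged warmth slowly degrades it.

Do cure at a consistent temperature, because GelMA that has cooled and set first usually ends up stiffer than GelMA cured warm. Only discard a tube if it stays gelled or lumpy after thorough warming.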